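Isolated blastomeres from 6/8-cell mouse embryos vitrify reliably when plunge frozen in 2.33% each of DMSO and ethylene glycol. Carrying over the intact-embryo recipe of 7.5% each therefore uses about three times the cryoprotectant needed and may cost contrast in cryo-electron tomography. Checking for crystalline ice will not reveal that excess.

Blastomeres at the lower dose give better contrast and need fewer particles for equal resolution than intact embryos at the higher dose. The lower dose is a likely explanation, but this is not established, and much of the gain could come from differences in imaging hardware and milling. Either way, dissociation allows automated cryo-FIB milling and yields more lamellae per embryo.

To prepare the cells, remove the zona and incubate the embryos in 0.5% trypsin with 1 mM EDTA for up to 2 minutes at 37°C. Wash in 4% BSA with 0.5 mM EDTA to stop digestion, then dissociate with a 50 µm pipette. Dissociation preserves cytoplasmic lattice structure, and the cells can still form blastocysts when reaggregated.

Incubate the blastomeres in KSOM medium with 1.75% of each cryoprotectant for 3 minutes, then 2.33% of each for 3 minutes. Do not stop at 1.75%, which leaves vitrification incomplete. Spread the cells on grids, because close neighbors are harder to vitrify. Blot for 6 seconds and plunge within about 10 minutes of starting dissociation, then mill automatically.

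This recipe works for CD-1 mouse blastomeres about 35 µm across, frozen on 200-mesh gold R2/2 grids with a Leica EM GP2. The dose is not established for other stages, species or freezers, nor is the resolution gain for targets other than cytoplasmic lattices. With other embryos, check for damage by comparing blastocyst formation between reaggregated cells and undissociated, zona-free controls.

In another system, split one batch of cells between 2.33% and 7.5% of each cryoprotectant. Mill several cells per dose identically, image on one microscope at matched settings, thickness and defocus, and score ice and ribosome contrast blind. This tests whether dose itself visibly affects contrast. If the lower dose is vitreous and consistently clearer, adopt it. If it leaves crystalline ice, try 3.5% each. If contrast is similar, keep a reliably vitreous dose and work on milling and imaging.

If cell contacts or whole-embryo organization matter, or lattice architecture at about 10 Å is enough, keep the embryos intact. Extend the incubations with 3.5% of each for 6 minutes and 7.5% of each for 3 minutes, then freeze and mill manually. If you need many particles for higher resolution, dissociate the embryos and freeze at 2.33% of each.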